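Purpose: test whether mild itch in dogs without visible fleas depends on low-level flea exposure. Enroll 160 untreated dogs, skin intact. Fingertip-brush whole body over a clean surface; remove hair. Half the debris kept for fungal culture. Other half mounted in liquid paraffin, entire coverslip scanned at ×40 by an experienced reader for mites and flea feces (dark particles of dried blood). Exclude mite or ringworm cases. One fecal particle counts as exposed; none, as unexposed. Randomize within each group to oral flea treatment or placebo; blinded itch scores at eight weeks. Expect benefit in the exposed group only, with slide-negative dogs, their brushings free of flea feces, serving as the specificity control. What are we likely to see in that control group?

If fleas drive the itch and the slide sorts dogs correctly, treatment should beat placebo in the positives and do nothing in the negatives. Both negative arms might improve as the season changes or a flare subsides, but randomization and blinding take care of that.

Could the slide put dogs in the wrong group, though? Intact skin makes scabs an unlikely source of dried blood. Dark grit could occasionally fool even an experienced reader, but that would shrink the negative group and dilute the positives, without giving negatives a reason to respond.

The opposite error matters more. Brushing and halving will lose some dirt, but suppose a fragment does land on the slide. Would anyone notice it? These dogs have no visible fleas, so we may be hunting one dark crumb in a field of dander and soil. What sets it apart is that it's blood, and oil makes no use of that. Wet it on white paper and it should bleed into a red ring.

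I might still have bet on the microscope, and logic alone wouldn't correct me. Experimental evidence, though there isn't much of it, is what suggests that paper picks up more lightly contaminated dogs, though each catches some the other doesn't. The ring may simply be easier to see.

So I'd expect a good many of your controls to have had flea dirt in their brushings after all. If fleas cause the itch, treatment should help them too, and your specificity check would seem to fail.

Before randomizing, I'd share the dry debris between the slide and white blotting paper, with a separate collection for culture. Give the paper three drops of water and ten minutes to dry, then look for reddish halos. Either test being positive makes a dog exposed. Tally how many slide-negative dogs the paper moves across, and call those remaining "no feces detected."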